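**Handout: what else does a marker select?**

A marker earns its reputation in a limited survey. Elsewhere it may select additional material, whose properties are then assigned to the intended cells.

Astrocytes are sorted from adult mouse brain with the surface marker ACSA-2. Collecting dim events along with bright ones adds neuronal and blood vessel RNA to the "astrocyte" profile, possibly because astrocyte membrane sticks to other material.

Ovarian granulosa cells are recognised by having Foxl2 without Sox9. During sex reversal in fetal mice, supporting-like cells multiply and meet that definition too, exaggerating ovarian differentiation. The mechanisms may differ, but both errors come to light through further, independent markers.

**Exercise**

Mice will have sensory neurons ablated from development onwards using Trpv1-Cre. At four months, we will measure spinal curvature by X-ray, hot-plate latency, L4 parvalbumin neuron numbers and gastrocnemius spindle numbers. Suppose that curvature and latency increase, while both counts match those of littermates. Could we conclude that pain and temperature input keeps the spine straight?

**Solution**

No. The lesion is defined by one gene, and will include any other cells that switch it on. Trpv1 corresponds to the sorting marker or staining rule, and pain neurons to the astrocytes or granulosa cells. Any proprioceptors removed with them would have their contribution credited to pain sensation.

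Such cells exist. Embryonic Trpv1 expression causes recombination in proprioceptors that serve back muscles and contact the median motor column. Limb proprioceptors express different genes and dominate L4, so both counts can look normal despite this loss. Whether it would bend the spine is unknown.

Count parvalbumin and Runx3 double-positive neurons in T6-T9 ganglia. Stain erector spinae for VGLUT1 and neurofilament, and report absolute numbers of innervated endings. Finally, count VGLUT1 boutons on ChAT-positive neurons in the median and lateral columns separately. If the back measures fall, curvature cannot be attributed solely to missing pain and temperature input.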